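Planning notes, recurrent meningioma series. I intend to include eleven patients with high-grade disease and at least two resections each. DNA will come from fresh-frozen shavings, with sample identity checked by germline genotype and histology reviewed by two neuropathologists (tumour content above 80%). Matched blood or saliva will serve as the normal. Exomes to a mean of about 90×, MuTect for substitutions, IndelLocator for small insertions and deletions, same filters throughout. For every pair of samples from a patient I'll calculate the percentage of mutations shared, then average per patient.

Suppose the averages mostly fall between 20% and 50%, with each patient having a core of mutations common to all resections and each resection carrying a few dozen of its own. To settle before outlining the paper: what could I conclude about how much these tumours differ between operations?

Every mutation called unique to one resection depends on its absence from another, so normal cells diluting the mutant reads could exaggerate the differences. At 80% tumour content, however, a clonal heterozygous mutation in a diploid region sits at about 40% allele fraction, or roughly 36 of 90 reads. Even at half that purity I'd expect about 18, which is easily called. Dilution could lose a few minor subclonal or poorly covered variants, but it cannot plausibly account for dozens per resection and 50–80% of mutations going unshared.

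I can therefore conclude that these tumours differ substantially between operations. The common core shows that each patient's resections descend from one ancestral clone, while the private mutations show considerable divergence from it. Those differences may reflect both change over time and regional variation, since each shaving represents one part of the tumour.

I'll outline the paper around shared origin with marked genetic heterogeneity, showing per-patient overlap and phylogenetic trees. The practical message is that an earlier specimen gives an incomplete picture of the mutations in a recurrence.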